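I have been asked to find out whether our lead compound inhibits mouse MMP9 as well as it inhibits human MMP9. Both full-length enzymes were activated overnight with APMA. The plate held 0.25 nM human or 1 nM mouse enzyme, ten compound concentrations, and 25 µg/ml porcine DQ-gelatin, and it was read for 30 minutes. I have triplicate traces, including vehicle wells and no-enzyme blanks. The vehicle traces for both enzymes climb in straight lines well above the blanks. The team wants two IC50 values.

Before fitting anything, I need to know that each enzyme had an uninhibited signal for the compound to reduce. That becomes a concern when an MMP9 assay uses human DQ-collagen IV. At 1 nM, the human enzyme digests that substrate, while limited evidence indicates that active mouse enzyme stays at the blank.

This plate used porcine gelatin, which both enzymes cleave, and both sets of vehicle wells show it. The concern does not apply, so I will analyze the existing data in the usual way.

1. I will fit a slope to the initial linear part of each trace, using the same time window throughout each titration.
2. I will average the no-enzyme slopes to get the blank, and average the vehicle slopes separately for each enzyme to get its uninhibited rate.
3. For every compound well, I will calculate percent inhibition from the slopes as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Mouse wells get the mouse vehicle value, and human wells get the human one.
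4. I will plot inhibition against the logarithm of compound concentration and fit a four-parameter logistic curve for each species.
5. I will check that the concentrations bracket each midpoint and define the plateaus. If inhibition never reaches half, I will report the IC50 as greater than the highest concentration tested.
6. I will report both IC50 values with their confidence intervals, together with the substrate and enzyme concentrations.

The unequal enzyme amounts are ordinary working concentrations for gelatin, and each curve is normalized to its own control. They would matter if an IC50 came close to the enzyme concentration, since the amount of enzyme then limits the apparent potency. Otherwise, I can compare the two values directly and send the team its answer from this plate.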